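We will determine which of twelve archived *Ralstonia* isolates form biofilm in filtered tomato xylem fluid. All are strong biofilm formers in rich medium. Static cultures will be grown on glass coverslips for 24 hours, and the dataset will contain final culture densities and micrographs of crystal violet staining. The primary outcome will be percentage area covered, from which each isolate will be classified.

No isolate will be classified as negative from bare coverslips alone. In sap, bare glass can support only microcolonies of a strain that covers about six times more area on glass coated with carboxymethyl cellulose–dopamine. Because that benefit is known from a single strain, we will assess it isolate by isolate.

We will first compare growth and coverage in sap and rich medium on bare glass. Isolates with ample biofilm in sap will be scored positive.

The remainder will be rerun in sap on coated and bare coverslips in parallel, with coating verified by Calcofluor White. Cultures will start at OD600 0.1 and stand for 24 hours at 28°C, followed by 25 minutes in 1% crystal violet and three washes. We will average at least ten fields per condition and subtract that condition's cell-free blank, so that any staining of the coating is excluded.

Where corrected coverage rises, classification will use coated glass, with both values reported. The other isolates will remain unresolved while we examine nutrients, time and flow.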